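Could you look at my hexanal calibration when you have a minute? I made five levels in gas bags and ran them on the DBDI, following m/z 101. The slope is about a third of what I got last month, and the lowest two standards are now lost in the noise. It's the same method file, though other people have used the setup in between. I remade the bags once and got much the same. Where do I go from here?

I'd first suspect a change in the gas or source that the method file doesn't record, especially humidity. Hexanal readily loses water to give m/z 83, and drier gas or a harsher discharge can drain 101 into fragments. Remaking the bags makes a one-off slip unlikely, but doesn't clear the stock or diluent.

Run your top standard in full scan and compare it with last month's data, along with a stable ketone if you have an earlier response for one. Then follow whichever pattern fits:

- If 101 has fallen relative to 83 and 55, the ionization has become harsher. Check whether the bag or discharge gas has changed, and scan a blank from about m/z 10. On an active-capillary source, 29 in place of the water clusters at 37 and 55 points to very dry gas. That ion, probably N₂H⁺, protonates hard enough to fragment small ketones and may do the same to hexanal, so make one bag at 30 to 50% relative humidity to test it. Also check the plasma voltage, frequency and inlet temperature, which are often set outside the method.
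- If the ratios are unchanged and only hexanal is down, suspect the stock, since it oxidizes and forms a trimer once opened. Try a fresh bottle, and run the bags within an hour or two.
- If everything is down, rule out dry gas with that same blank, then look for a leak drawing in room air, a shifted source or a dirty inlet capillary. Remake the connections, measure the intake flow, clean the inlet and run the instrument's tune check.
- If the blank has large new peaks, someone's residue may be taking the charge, as amines do very effectively. Replace the sample tubing, clean the source and purge it warm.

Without an old full scan, make three bags at one level: your usual preparation, a humidified one, and one from fresh hexanal. Whichever recovers points to the cause, and if neither does, turn to the hardware. Ask the other users what they ran or replumbed, too.

Once the response is back, recalibrate at your samples' humidity and record both 83 and 101. If 101 stays weak, 83 may quantify better, provided your samples have no interference there.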